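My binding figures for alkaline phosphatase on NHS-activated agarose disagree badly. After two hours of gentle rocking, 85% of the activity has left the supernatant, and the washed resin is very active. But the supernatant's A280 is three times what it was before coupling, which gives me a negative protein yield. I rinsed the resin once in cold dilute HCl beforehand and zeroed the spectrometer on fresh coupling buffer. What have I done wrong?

Your coupling has almost certainly worked, and the problem is the A280 measurement. The resin releases N-hydroxysuccinimide (NHS) both when protein couples and when its active esters hydrolyze. At coupling pH, NHS absorbs strongly near 260 nm and substantially at 280 nm, easily swamping the protein signal. Your acid rinse cannot prevent this because the release continues during coupling, and a fresh buffer blank doesn't correct for it.

You can still get a protein yield from the samples you have:

1. Run a Bradford assay on the starting solution, supernatant and washes, ideally using your enzyme as the standard. Avoid BCA and Lowry on untreated samples because NHS interferes with them.

2. If you prefer A280, first remove the NHS with a desalting column or dialysis. Treat the starting solution identically to account for dilution and losses. This is also the fallback if your buffer contains detergent that upsets Bradford.

3. Calculate bound protein as the amount offered minus the amounts in the supernatant and all washes. Use concentration times volume for each, since liquid in the wet resin dilutes the sample.

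For quick confirmation, scan the supernatant from 240 to 320 nm. A peak near 260 nm that disappears on desalting fits NHS. Resin rocked in buffer without enzyme should give the same peak, though it makes an unreliable quantitative blank. Appreciable absorbance at 320 nm suggests resin fines as well, which you can spin out.

Your activity figures are the better guide meanwhile. Subtract any activity recovered in the washes from the 85%, and check that enzyme held for two hours without resin keeps its activity. Even then the figure is an upper bound, since mixing with resin can inactivate unbound enzyme, so use the corrected protein yield if your enzyme is nearly pure. Report the activity measured on the beads separately, as diffusion limits often make it lower than the amount that left solution.

If you haven't already, block the remaining esters with Tris or ethanolamine, then store the resin cold in Tris buffer with about 1 mM magnesium chloride. Avoid phosphate and EDTA, which inhibit the enzyme.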